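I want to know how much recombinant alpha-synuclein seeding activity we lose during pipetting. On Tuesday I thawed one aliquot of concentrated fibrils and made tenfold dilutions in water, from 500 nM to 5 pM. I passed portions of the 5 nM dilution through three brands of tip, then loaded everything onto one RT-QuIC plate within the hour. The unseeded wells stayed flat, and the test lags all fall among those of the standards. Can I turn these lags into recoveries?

Most people would fit a standard curve and read the test samples straight from it, and that is the right choice here.

Such a curve can mislead when standards and samples have different histories. Fibrils frozen and thawed after dilution in water can seed faster, particularly at low concentrations, so standards treated that way make unknowns read low. A different diluent, such as cerebrospinal fluid, can also shift lags. Your standards and samples, however, came from one water series plated within the hour. Only the concentrate was frozen, and every seeded well shares that history.

1. With the well identities hidden, score each lag as the last reading before fluorescence leaves baseline.
2. Fit lag = a − b × log10(concentration) over the approximately straight part of the standard curve.
3. For test lags in that range, calculate concentration = 10^((a − lag)/b).
4. Divide by the starting 5 nM, in matching units, to get the fraction recovered.

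Repeat on independent plates before ranking the brands, because small lag differences may be noise. No handling correction is needed.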